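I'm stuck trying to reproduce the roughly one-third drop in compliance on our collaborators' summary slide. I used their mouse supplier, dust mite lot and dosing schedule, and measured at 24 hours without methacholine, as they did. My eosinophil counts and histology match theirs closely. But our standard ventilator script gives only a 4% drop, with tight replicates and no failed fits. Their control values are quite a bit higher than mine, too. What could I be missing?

My best bet is that their "compliance" comes from a full-range curve from degassed lungs. Your biology matches, and higher control values point to the measurement. Standard scripts usually report dynamic compliance and a partial pressure-volume loop starting from PEEP. After dust mite, both can fall by only a few percent while full-range compliance falls by about a third, so you may both be right.

- The full-range deflation slope gives higher values than dynamic compliance and is more sensitive, probably because every lung starts empty. To try it, ventilate the deeply anesthetized mouse on 100% oxygen for five minutes, occlude the trachea for about five, then inflate slowly to 40 cmH2O and deflate to minus 10. Fit the deflation slope between about 3 and 8 cmH2O. This is terminal, so run it after your usual script and before lavage.

- They may report quasi-static compliance or fit a different pressure range. Reanalyzing any loops you already have could explain the control values, but is unlikely to recover the drop.

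- Their PEEP or volume history may differ. Deep inflations can temporarily erase a deficit caused by airway closure, so record before and after recruitment.

Before using more mice, ask for their script, one raw control file and the calculation behind the slide, including any normalization and whether the chest was open. Then run both protocols in three or four mice per group. If the controls now agree but the drop is still missing, check their individual values, since the slide may reflect one unusually strong experiment.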